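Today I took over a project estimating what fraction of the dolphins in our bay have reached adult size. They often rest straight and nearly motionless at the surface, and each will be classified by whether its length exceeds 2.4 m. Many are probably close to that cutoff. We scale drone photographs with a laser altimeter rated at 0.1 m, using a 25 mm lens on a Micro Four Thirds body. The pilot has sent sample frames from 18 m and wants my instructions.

Borderline animals will change class mainly through height error. Over water, with the aircraft tilting, that error may be three or four times the rating. Since length error is length × height error / height, 0.35 m at 18 m shifts a borderline dolphin by nearly 5 cm, however sharp the picture. I will ask for 45 m, which should cut overall scatter to a half or so without much altering the mean. That gain is only approximately known, so repeated hovers over a 2.4 m floating pole at each height come first.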